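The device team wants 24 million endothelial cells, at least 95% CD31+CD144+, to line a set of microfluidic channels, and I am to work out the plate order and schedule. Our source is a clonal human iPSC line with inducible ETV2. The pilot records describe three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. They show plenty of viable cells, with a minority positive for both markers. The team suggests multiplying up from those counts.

Scaling this pilot would only give me a larger impure batch. Advanced DMEM/F12 is a poor medium for conversion by ETV2 alone, and the insulin it contains lowers purity. I need a new pilot before ordering anything.

I will seed 2 million cells per Matrigel-coated six-well well in mTeSR with 10 µM Y-27632. The next day, at near confluence, I will rinse and switch to plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline, changed daily for 72 hours. That should exceed 95% purity but return fewer cells than I seeded.

Yield is viable cells harvested × double-positive fraction ÷ cells seeded. The wells required are 24 million ÷ (yield × 2 million), so a hypothetical yield of 0.5 would mean 24 wells.

Two further days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 may give roughly four cells per starting stem cell. That figure applies only after expansion, and clones vary, so I will measure ours over three runs. The team must still test function in their channels.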